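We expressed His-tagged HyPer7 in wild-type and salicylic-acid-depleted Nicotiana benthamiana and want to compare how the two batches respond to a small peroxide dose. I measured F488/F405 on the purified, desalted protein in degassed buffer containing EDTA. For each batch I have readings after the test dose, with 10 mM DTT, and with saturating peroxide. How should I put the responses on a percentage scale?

A DTT reading marks the bottom of the scale only if DTT actually reduces the sensor. In living leaves with altered redox balance, it can oxidise HyPer7 instead, probably because the stressed cells make peroxide. Your measurements use purified protein, so no cells remain to mount that response, whichever plants supplied it.

Calibrate as usual. For each batch, take Rmin from the DTT plateau and Rmax from saturating peroxide, keeping the buffer and settings identical. Calculate 100 × (R − Rmin)/(Rmax − Rmin) for the test dose, and compare the batches on that index.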